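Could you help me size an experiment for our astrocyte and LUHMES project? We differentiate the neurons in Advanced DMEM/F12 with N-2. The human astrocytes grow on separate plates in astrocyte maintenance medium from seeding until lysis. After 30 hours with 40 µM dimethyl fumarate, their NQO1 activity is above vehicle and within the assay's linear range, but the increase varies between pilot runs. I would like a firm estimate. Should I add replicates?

Yes, add replicates. They would be futile if the astrocytes were already at their Nrf2 ceiling, which Advanced DMEM/F12 can cause even without neurons, cAMP or GDNF. In that case you would try Neurobasal/B-27 first. Your astrocytes never leave maintenance medium, so that concern does not apply.

Calculate log(treated/vehicle) for each independent run and take the standard deviation, s. For a 95% interval of half-width d on that scale, start with about (2s/d)² runs, allowing extra because the pilot is small. Keep the matched vehicles and report the geometric mean induction with its interval.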